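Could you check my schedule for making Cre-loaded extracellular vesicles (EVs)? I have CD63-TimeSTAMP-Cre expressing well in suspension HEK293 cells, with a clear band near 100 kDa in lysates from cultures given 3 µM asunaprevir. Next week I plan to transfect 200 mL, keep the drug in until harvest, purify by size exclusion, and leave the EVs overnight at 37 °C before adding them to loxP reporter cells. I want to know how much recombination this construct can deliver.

A negative result from that schedule could make you reject a usable construct, because nearly all the Cre would still be attached to CD63. EVs made in asunaprevir stay almost entirely uncleaved after purification, even with days of warming. The reason is unproven, so treat cleavage as fixed at isolation.

1. Leave asunaprevir out from transfection through purification, and harvest at about 48 hours. This is the change that matters most. Cleavage appears slow enough for some fusion to be sorted first, so you still get EVs containing free Cre.

2. Grow two small controls, one in 3 µM drug as an uncleaved reference and one expressing unanchored Cre, which should barely load. Low doses and pulses are untested, so use them only if they outperform no drug.

3. Use or freeze the purified EVs straight away. Poor cleavage calls for a new batch under different conditions.

4. Blot lysates and equal particle numbers for Cre. Measure free Cre near 38 kDa and fusion near 100 kDa. Report free/(free + fusion), but choose conditions by free Cre per particle. Compare aliquots after 0 and 24 hours at 37 °C in case your construct is an exception. Luminal Cre should survive added protease unless detergent is present.

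5. Test delivery separately, since free Cre can remain trapped in endosomes. Titrate chloroquine around 50 µM, monitor viability, and read recombination at 48 hours. Fusogen-bearing Cre vesicles make a good positive control.

6. If you can reclone, try a Synechocystis DnaB mini-intein for more free cargo. Include C1A to block N-terminal cleavage and S155D to improve release.

This advice rests on representative blots with one anchor and cargo, so trust the ranking more than any percentage. Delivery has been shown only with the intein, and your reporter assay must establish it for TimeSTAMP.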